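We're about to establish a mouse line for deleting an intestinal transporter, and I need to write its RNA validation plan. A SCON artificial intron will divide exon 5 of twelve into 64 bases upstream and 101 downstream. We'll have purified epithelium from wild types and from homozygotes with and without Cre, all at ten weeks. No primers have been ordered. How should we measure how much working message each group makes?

Start from the fact that your transcript will carry an extra splice donor with several acceptors beyond it. Nothing obliges a donor to use the partner its designer intended, so transcripts with identical ends may differ in the middle.

In your gene, the cassette's donor could join exon 6 and take the 101-base piece out with the intron. Primers near the 3′ end would count that frameshifted RNA, exaggerating working message both in your controls and in your knockouts.

Where this skipping occurs, it can involve some transcripts before Cre and practically all after it. Published outcomes are inconsistent, so find out what your own line does. First pair an exon 4 primer with primers in exons 6, 7 and 8 for RT-PCR in all three groups. Skipping gives a product 101 bases shorter than wild type, while retention adds 189 before Cre or 55 afterwards. Sequence faint bands as well as strong ones.

Then order two qPCR assays, one joining the 101-base piece to exon 6 and one at a distant junction. Express each relative to wild type, and read a shortfall in the first as support for skipping. After Cre, distant signal can coexist with a null if that piece is absent and the frame is shifted. Confirm protein loss if you can.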